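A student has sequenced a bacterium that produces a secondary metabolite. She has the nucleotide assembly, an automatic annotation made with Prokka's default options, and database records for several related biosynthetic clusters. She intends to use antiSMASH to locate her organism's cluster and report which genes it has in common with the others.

**Question 1. Which file should she submit, and how?**

She should submit the assembly without annotations, using `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir results genome.fasta`, and treat the related DNA likewise. She can then compare proteins and gene order, linking locus tags later through coordinates and strand.

**Question 2. How could the other file mislead her?**

Prokka has already filtered out any coding sequences overlapping predicted RNAs, and one questionable antisense tRNA suffices. Because antiSMASH reserves gene finding for records without genes, a conserved enzyme lost at that stage would be displayed as missing. The rate of such errors is unknown, so she must check her own locus.

**Question 3. What must she do before reporting any gene as absent?**

She must search with tblastn and examine its expected location. A lone tRNA in a gene-length gap calls for reading Prokka's log or rerunning with `--cdsrnaolap`. An intact, conserved frame there counts as present with an annotation conflict, although its activity is unproven. If the sequence runs out first, the gene is unresolved.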